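Sonication can clump aminated polystyrene nanobeads in serum-containing medium, I read, while leaving plain ones dispersed. The cause is unknown. Since the aminated beads start out mostly single if merely vortexed, calling them inherently clumpy would be a mistake. What I take from this is that near relatives can have different working ranges, and one standard treatment makes whichever it suits least look defective.

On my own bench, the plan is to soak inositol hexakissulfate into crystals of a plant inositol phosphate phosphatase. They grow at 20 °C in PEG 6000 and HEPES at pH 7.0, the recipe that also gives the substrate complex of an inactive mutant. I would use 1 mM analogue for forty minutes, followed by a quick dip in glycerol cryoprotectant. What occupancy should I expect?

I too have near relatives with different surface groups, phosphates on one and sulfates on the other, and my standard treatment is pH 7.0. The substrate complex tells me as little about the analogue as plain beads tell me about aminated ones. The resemblance is only in the logic, so gentler handling is no remedy here.

With an acid phytase, this analogue can be about a hundred times less potent at pH 5.5 than at 3.0, and absent from maps at a pH that allows substrate binding. My enzyme may differ. I suspect low occupancy, but can't put a number on it yet.

I'll measure IC50 and Km from pH 7.0 to well beyond the activity optimum. Assuming competition, Ki = IC50/(1 + [S]/Km) at substrate concentration [S], and [L]/([L] + Ki) gives an optimistic occupancy at ligand concentration [L]. Then I'll soak and cryoprotect at the best tolerated pH for binding, heavily buffered and with ligand almost saturating.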